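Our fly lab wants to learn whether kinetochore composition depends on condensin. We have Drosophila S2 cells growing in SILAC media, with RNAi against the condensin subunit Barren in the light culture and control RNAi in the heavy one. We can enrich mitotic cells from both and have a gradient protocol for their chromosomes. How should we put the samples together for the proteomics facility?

Ordinarily you would pool equal cell counts, but condensin-deficient chromosomes may be lost preferentially during purification, making kinetochore proteins look depleted. Histone scaling alone may not undo that.

Instead, purify each culture's chromosomes separately and identically, quantify DNA with PicoGreen before adding SDS, and combine equal DNA masses (volume = target mass/concentration). Once core histone ratios prove close to one, report log2(R_protein/R_H4), where R is light/heavy.

This rests on indirect evidence from chicken cells, so compare pilot DNA yields per mitotic cell. If yours match, pooling cells is fine.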